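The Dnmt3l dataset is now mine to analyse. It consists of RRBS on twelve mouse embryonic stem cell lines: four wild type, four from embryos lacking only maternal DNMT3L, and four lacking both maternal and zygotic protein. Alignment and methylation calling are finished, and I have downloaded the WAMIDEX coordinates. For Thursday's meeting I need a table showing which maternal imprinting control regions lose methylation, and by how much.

RRBS covers small patches of DNA, and catalogue boundaries only approximate the imprinted regions. A well-covered patch can therefore fall between two entries or just past an end. If I intersect first, I could throw away almost everything at a locus and then blame the sequencing.

I will start by testing CpGs genome-wide, requiring 20 or more reads in every line, a difference of at least 25 percentage points, and q ≤ 0.01.

The step that matters most comes next. I will plot every covered CpG at each locus, significant or otherwise, through any gaps and 1–2 kb outward. I will tally tested and hypomethylated sites inside, between and beside the entries.

I am looking for wild type near 50% with severe loss in the maternal-only lines. The combined mutants are a poorer guide, because zygotic DNMT3L loss moderately lowers methylation at many nonimprinted sites.

Where a gap shows the imprint pattern, I will merge its neighbours. Where an adjoining run shows it across replicates, I will move the edge to that run's last CpG. I stop when pattern or coverage stops, since a standard margin could dilute the score. Most entries will probably stay as they are.

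Then I will freeze the boundaries for all twelve lines, compute 100 × methylated reads / total reads per CpG, and average all sites that pass the depth filter, whatever their q-values.

Thursday's table will list each revision, with old and new scores and site counts. Wild type should stay around half methylated, and added sites should resemble those in well-annotated regions. Nothing gets labelled unassessable before I have seen its surroundings, or retained merely because few sites were significant.

Support for this practice comes from few loci, and choosing edges in the lines I score can inflate loss. I will ask for independent lines to confirm important changes. These remain working boundaries, which cannot reveal unsequenced DNA or imprints my controls have already lost.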